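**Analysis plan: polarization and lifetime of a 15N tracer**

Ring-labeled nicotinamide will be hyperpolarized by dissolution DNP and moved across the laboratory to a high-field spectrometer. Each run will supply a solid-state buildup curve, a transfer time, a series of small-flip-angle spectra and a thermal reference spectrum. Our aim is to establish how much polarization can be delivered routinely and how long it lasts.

**Primary condition.** Samples will cross the laboratory at pH 12–13 and be detected unneutralized. The solvent will be ordinary water containing 40 mM Tris, 0.2 g/L EDTA and around 0.15 M NaOH, brought to pH 13. We will use no transfer magnet, protective additive or base in the stock.

**Rationale.** Survival follows exp(−t/T1) at the field experienced in transit. Neutral samples relax there in seconds, so predictions from high-field T1 greatly overstate delivery. The pKa is also misleading, because lifetimes still increase many pH units above it. D2O is excluded because it cannot restore neutral samples and gives shorter T1 and less polarization under basic conditions.

**Calculations.** Decays will be corrected for flip angle α and repetition time TR using 1/T1 = 1/T1obs + ln(cos α)/TR. Thermal integrals will include the hydrolysis product nicotinate, about 1.8 ppm upfield. An absent liquid signal after good buildup will first prompt a pH check.

**Verification.** The evidence is sparse and not consistent across sites. We will therefore compare pH 7, 9 and 13 at matched transfer times before fixing the protocol.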